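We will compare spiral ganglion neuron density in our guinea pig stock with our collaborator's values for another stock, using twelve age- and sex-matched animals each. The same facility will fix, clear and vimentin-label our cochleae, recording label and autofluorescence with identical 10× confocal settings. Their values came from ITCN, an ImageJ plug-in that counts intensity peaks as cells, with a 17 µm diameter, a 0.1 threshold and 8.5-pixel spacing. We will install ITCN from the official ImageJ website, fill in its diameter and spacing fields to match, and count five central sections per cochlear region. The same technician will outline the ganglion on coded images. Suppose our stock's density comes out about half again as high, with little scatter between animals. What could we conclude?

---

A 50% difference with little scatter across twelve animals per stock would be very hard to get by chance, so the question is whether anything besides the stock differs systematically.

Tissue shrinkage raises density, but a 50% gain per unit area needs about 18% more shrinkage in each direction. That is implausible with the same facility preparing matched animals, and identical confocal settings similarly limit differences in brightness and optical thickness. Tighter outlines would also raise density, but they would have to remove a third of the area without losing cells. One technician working on coded images should not do that to just one group.

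The images then go into ITCN, where your collaborator specified three parameters and you plan to match only two. Diameter sets the size of the feature sought, and spacing sets how close two peaks may lie. The threshold decides how weak a peak can be and still count. ITCN exists in different versions, and your download may use another default or offer no threshold field at all, so you cannot assume it applies 0.1.

Could that produce so large a gap? A more permissive cutoff would admit faint peaks from satellite cells, fibers and background texture. The spacing rule limits duplicates close to a neuron, but still allows false detections between neurons. Because every cochlea contains similar background structures, the excess could be both substantial and consistent. Little scatter would therefore fit a counting offset just as well as a biological difference, and coding the images would not protect you.

You could not yet conclude that your stock has the higher density. I am confident that the unmatched threshold leaves a real risk of artifact, though I cannot predict its size or direction. Obtain your collaborator's exact plug-in file, set all three parameters, and confirm that you reproduce their counts on a few of their original images. A gap that persists would then support a real difference between the stocks.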